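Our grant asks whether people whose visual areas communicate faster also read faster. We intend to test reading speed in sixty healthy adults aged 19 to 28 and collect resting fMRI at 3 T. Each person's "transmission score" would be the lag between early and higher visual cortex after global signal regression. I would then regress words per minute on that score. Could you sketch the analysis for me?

Add a synchronous visual task for every participant, because it tells you whether your score deserves its name. Activating all of visual cortex together produces BOLD lags patterned like resting ones. Regional vascular response timing can thus account for much of the score, and global regression is no reliable protection. An association with reading could reflect vessels.

Labs get differing results here, so make the comparison in your sample. Show a wide-field 6 Hz reversing checkerboard for ten cycles of 6 s on and 24 s off, and map lags against the activated region's mean. For rest, detrend, filter to 0.01–0.1 Hz, upsample to 0.18 s and take cross-correlation peaks above r = 0.3 against the gray matter mean, within ±5.8 s. Use 8 mm smoothing throughout. Center both maps over activated cortex, correlate them and compare lag sizes.

A clear mismatch would justify considering neural timing or transport. Expect, though, a correlation of about 0.6. If the sizes are alike too, rename the predictor "BOLD lag," model reading speed against resting and task lags side by side, and drop the claim about transmission speed.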